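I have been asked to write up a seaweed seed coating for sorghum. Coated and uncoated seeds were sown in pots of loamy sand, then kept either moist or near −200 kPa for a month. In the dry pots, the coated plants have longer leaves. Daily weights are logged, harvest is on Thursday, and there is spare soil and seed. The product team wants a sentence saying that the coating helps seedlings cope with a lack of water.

That sentence assumes that lack of water held the uncoated plants back. But this kind of soil, however gently packed, can stiffen from around 0.3 to 1 MPa over that much drying. Wheat makes shorter leaves and fewer tillers at 0.75 MPa with all the water it wants. The coating could be changing the response to impeded roots. The case rests on indirect evidence in young wheat, so I have to test it for sorghum.

1. Before harvest disturbs anything, I will measure resistance in moist and dry pots with a 2 mm, 30° cone. With spare soil I will build curves of resistance and matric potential against water content, then convert the logged weights. Larger plants will have dried their pots earlier.

2. On Thursday I will scan roots for length and diameter, after confirming that nitrate supply was equal, because more nitrate means thicker roots. Thickening of a tenth or so in dry pots would suggest impedance. Thirst alone should thin them or do nothing.

3. I will regress final daily transpiration on shoot dry mass and root length density, T = a + bS + cR, and then add watering treatment. A good fit that improves only modestly would suggest that water supply played a lesser part. It cannot settle the matter, as size responds to watering too.

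4. The claim depends most on imposing hardness without drying. I need coated and uncoated plants in sand columns standing in nutrient solution, with the water table 30 cm beneath the surface. About 17 kg on a 14 cm disc gives roughly 0.75 MPa, against 0.2 MPa under foam dummies. I will compare stressed-to-control ratios across the two systems, because raw sizes may be far apart. A similar coating advantage under load would support impedance as the explanation.

For now, the most I can write is that the coating improved leaf growth in moderately dried soil, possibly through the response to hardening. Protection against water shortage has not been shown.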